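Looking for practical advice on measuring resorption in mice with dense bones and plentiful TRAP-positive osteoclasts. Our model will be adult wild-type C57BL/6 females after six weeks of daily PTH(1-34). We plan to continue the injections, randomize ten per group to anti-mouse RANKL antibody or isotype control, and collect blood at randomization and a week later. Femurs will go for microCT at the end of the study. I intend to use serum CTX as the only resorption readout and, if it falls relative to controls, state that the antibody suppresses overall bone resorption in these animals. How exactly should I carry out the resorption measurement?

The claim concerns whole-skeleton resorption, and CTX measures collagen fragments released by cathepsin K, so I need to decide whether anything separates the two in these mice. Dense bones with plentiful osteoclasts could suggest osteopetrosis, where the cells are present but ineffective. These are wild-type animals on intermittent PTH, though, so the density reflects formation outpacing resorption by working osteoclasts. Their collagen and cathepsin K are normal.

Could the antibody distort the marker? Blocking RANKL reduces osteoclast formation, activity and survival, so fragment release should fall along with resorption, and a week is long enough to see it. Continued PTH stimulates resorption largely through RANKL and is given to both groups. I see no reason for renal clearance to differ either. That leaves feeding, time of day and the acute response to each injection, all of which consistent sampling can handle.

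I would collect both samples at the same clock time after a six-hour fast with water available, before that day's PTH and about 24 hours after the previous dose. The baseline bleed should precede the antibody. About 100 microliters from the same site each time should suffice. Let it clot, spin it, and store serum aliquots at −80 °C, avoiding hemolysis. Run a rodent CTX-I immunoassay such as RatLaps in duplicate, with each mouse's pair on one plate and the groups balanced across plates. Then compare log CTX at one week between groups, with log baseline as a covariate, and report the ratio and its confidence interval.

I am confident that the plan can go ahead with CTX alone. A fall relative to isotype controls would support saying that the antibody suppresses overall bone resorption in these animals.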